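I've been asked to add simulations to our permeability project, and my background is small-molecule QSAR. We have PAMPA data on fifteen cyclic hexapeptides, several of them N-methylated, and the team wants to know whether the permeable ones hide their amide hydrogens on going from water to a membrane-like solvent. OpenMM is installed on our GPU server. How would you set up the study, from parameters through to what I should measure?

I'd simulate each peptide in explicit water and chloroform with enhanced sampling, piloting one permeable and one impermeable compound first.

1. Generate diverse conformers with RDKit's ETKDGv3, including cis and trans N-methyl amides, and verify stereochemistry.
2. Parameterise with OpenFF Sage, which handles N-methyl and D-residues without custom templates. Use one set of AM1-BCC charges per peptide, averaged over conformers. GAFF2 makes a useful cross-check.
3. Solvate in TIP3P water or chloroform with 1.2 nm padding, using Packmol for chloroform. Equilibrate at 300 K and 1 bar with PME, constrained bonds to hydrogen and 2 fs steps.
4. Run REST2 replica exchange, starting with about eight replicas spanning effective temperatures of 300 to 700 K, for 100 to 200 ns, twice from different conformers. OpenMM's built-in metadynamics is easier to set up if only two or three torsions are slow.
5. Confirm that the repeats agree and the N-methyl amides actually flip. Otherwise, bias those torsions and reweight.
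6. From the unscaled replica, measure each NH's solvent exposure, intramolecular hydrogen bonds and 3D polar surface area.

Plot log permeability against exposed NH count in each solvent and against the difference, since some permeable peptides are already closed in water. With fifteen compounds, choose descriptors beforehand and see whether they beat logP and plain NH count. Amide NMR temperature coefficients on the pilot pair would give you an experimental check.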